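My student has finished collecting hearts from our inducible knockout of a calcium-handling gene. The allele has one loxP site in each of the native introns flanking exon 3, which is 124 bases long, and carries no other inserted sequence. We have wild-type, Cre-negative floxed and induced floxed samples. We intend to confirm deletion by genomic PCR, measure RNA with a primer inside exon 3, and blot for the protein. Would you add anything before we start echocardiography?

Your standard checks are enough. I would ask for more if the exon had been split by an artificial intron. Such a cassette brings its own splice donor, which can reach the following exon and cut out the host exon's downstream piece, sometimes even without Cre. Those alleles need an assay at that piece's downstream junction and a site where its loss shifts the frame. Experience with them is mixed and the frequency is unknown, so each needs its own test.

You inserted only loxP sites into existing introns. There is no added donor and no divided exon, so that mechanism does not apply.

Confirm the deletion product in heart DNA. Normalize the exon 3 qPCR to a stable reference gene, and report 100 × 2^(−ΔΔCt) relative to wild type, checking that Cre-negative hearts are near normal. Removing 124 coding bases shifts the frame, so locate the resulting stop and confirm protein loss on the blot. Expect some residual signal from cells that did not recombine. Then begin the echocardiography.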